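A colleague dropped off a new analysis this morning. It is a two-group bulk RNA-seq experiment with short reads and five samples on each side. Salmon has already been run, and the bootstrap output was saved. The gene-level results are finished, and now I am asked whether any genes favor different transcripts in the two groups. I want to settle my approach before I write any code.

Most people would start by running satuRn, but at five replicates I'd expect it to miss most changes. I'll get far more power, with false discoveries controlled, from glmQLFit and diffSplice in edgeR 4.6 or newer. Their input will be catchSalmon's `catch$counts / catch$annotation$Overdispersion`, which discounts noise from ambiguous reads. I can reuse that matrix for limma or DEXSeq, though DRIMSeq gains little. Any satuRn run gets undivided estimates, since dividing harms its ordering. Reports from other labs conflict, so I'll check whether division tightens my plot of biological variation against abundance.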